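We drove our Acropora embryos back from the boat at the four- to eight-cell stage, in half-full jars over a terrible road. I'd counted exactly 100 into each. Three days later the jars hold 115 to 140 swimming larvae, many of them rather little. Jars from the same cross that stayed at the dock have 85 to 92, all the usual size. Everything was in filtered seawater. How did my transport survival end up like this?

Your embryos almost certainly broke apart on the road, and the pieces developed into separate larvae. Early Acropora embryos have no protective envelope, so sloshing easily separates their cells, and at the four- to eight-cell stage those cells can still form small, complete larvae. This natural cloning is known to occur in rough water. It explains both the extra numbers and the small size, while your dock jars and filtered water make contamination or miscounting unlikely.

Unfortunately, you can't recover true survival from these counts, because one embryo may have produced several larvae while another died. Report 1.15 to 1.40 larvae per embryo loaded, against 0.85 to 0.92 at the dock. To check, photograph 30 to 50 larvae per jar beside a scale. Expect the transported jars to contain some of normal size plus a tail of smaller ones. A larva with half the volume is still about 80% of the usual length, so measure width too.

The little ones are worth keeping. They can settle and grow, although they have fewer reserves and make smaller polyps, so track their settlement separately. Some will be genetically identical, which matters for genetic work or restoration diversity, and I would use the dock larvae for experiments that depend on size.

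Next time, the best fix is to leave the embryos at the dock until they are swimming, usually at about three days, when they are much tougher. If you must leave that night, carry eggs and sperm separately and fertilise on arrival, ideally within two hours of spawning. If cleaving embryos have to travel, fill the jars to the brim with no air gap, keep the density low, cushion them in a cooler at seawater temperature and drive slowly. Open them promptly on arrival, and look at a sample under the microscope before and after the trip, when any loose cells will still be obvious.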